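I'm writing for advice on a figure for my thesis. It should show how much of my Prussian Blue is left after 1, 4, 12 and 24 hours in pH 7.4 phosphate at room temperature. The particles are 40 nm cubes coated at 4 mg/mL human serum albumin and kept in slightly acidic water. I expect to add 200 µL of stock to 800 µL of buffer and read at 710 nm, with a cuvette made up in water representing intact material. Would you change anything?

Yes, and the change that matters most is what represents your starting material. Use the phosphate cuvette itself, freshly mixed.

Seconds after your particles meet that buffer, their peak will sit near 685 nm and be about four fifths as tall as it is in water. That reflects a reversible acid-base equilibrium. Your current design would build it into the one-hour point, giving the figure an apparent burst of destruction.

Here is how I would run it. Set the instrument to 690 nm and zero it on phosphate. Add your 200 µL of stock to 800 µL of buffer, mix, and record the absorbance without delay. Cap the cuvette and reread it at your four times, making sure the pH holds, since a wandering pH will move the readings too. Divide each value by the first and multiply by 100.

With your coating, expect a gradual fall of roughly a sixth by the next day. Measure the initial value for every replicate, rather than assuming it is 80% of the water value, and label the axis "Absorbance remaining after mixing into phosphate (%)."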